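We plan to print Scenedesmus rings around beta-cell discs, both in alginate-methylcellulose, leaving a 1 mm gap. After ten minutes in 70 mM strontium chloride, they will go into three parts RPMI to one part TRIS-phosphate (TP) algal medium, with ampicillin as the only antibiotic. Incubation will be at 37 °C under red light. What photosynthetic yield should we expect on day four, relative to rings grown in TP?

Antibiotics are the usual worry, since penicillin/streptomycin harms these algae, but your choice of ampicillin takes care of that.

I would look instead at the moment when cells leave a processing bath for a medium designed mostly for another organism. Acceptable ingredients don't guarantee that cells will survive that transition, and a failure can take days to show. Your rings make just such a move, from strontium directly into the RPMI blend. Expect them to look normal at first, but quite possibly to have no detectable yield by day four. You could then end up rejecting a medium in which they can do well.

Printed Scenedesmus needs a short stay in its own medium first, although nobody knows why. Remove the strontium, immediately submerge the whole construct in TP for five minutes, and then replace that with your blend. Make the TP with 0.75 g/L sodium nitrate in place of ammonium chloride, for the beta cells' sake. With this change, yield should approach that of your TP controls within four to seven days. Use a timer, because a thirty-second rinse gives little protection.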